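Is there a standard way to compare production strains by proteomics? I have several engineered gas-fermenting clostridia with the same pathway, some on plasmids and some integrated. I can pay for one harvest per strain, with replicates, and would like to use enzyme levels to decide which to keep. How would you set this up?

Spend that harvest on the start of stationary phase. Exponential samples are reproducible, but strains with similar enzyme levels early can end up well apart. Expression from a large plasmid can decline even under selection, while an integrated copy may hold steady or climb. Avoiding late changes can therefore hide what distinguishes your producers.

Find each strain's plateau with a pilot that tracks density, pH and products in the vessels you will use. Then grow triplicates with the same antibiotic exposure and pH regime, and collect each strain as it levels off, before density drops. Make sure it has not simply run out of gas. Quantify the enzymes against peptide standards, and total them for each operon and the whole pathway.

One late sample won't tell you whether low expression faded or was always low. If more money appears, add an early exponential harvest and divide late abundance by early.

This advice rests on limited evidence, especially for comparing one plasmid with another. Measure final titers as well, and go with those if the rankings conflict.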